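Dear student,

Why would an unharmed yeast cell stain as though wounded? The probe Annexin V detects a lipid exposed at membrane injuries, but old division scars seem to display it as well. Only a second stain, outlining the scars, tells them apart. A sign that reliably accompanies one thing may still accompany others.

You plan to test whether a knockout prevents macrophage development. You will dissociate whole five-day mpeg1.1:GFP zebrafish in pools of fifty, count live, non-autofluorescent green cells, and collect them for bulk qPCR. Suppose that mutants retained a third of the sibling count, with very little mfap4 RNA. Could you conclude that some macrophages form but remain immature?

You would be recognising survivors by one sign, and when its main bearer disappears, any other bearers dominate what remains. GFP is your Annexin V, and the residual cells could be your scars. Complete macrophage loss might then look like partial loss with arrested maturation.

Even at five days, such sorts include metaphocytes, dendritic-like cells, NK-like cells and neutrophils. Their mpeg1.1 expression is their own, so no GFP or autofluorescence gate certifies a macrophage. With several alternatives, one counterstain won't exclude them all. Before interpreting the bulk RNA, sequence single green cells from both genotypes, identify each population by several markers, and ask whether any macrophages remain in the mutants.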